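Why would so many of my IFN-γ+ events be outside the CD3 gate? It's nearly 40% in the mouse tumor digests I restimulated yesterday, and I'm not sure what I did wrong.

You may have done nothing wrong. NK cells and ILC1s in tumors make plenty of IFN-γ, especially after PMA/ionomycin. The other main possibility, and the likelier one after peptide or anti-CD3, is that responding T cells downregulated CD3.

Backgate those events against whichever markers you have. NK1.1+ or NKp46+ cells lacking CD3 can be reported separately. CD4+ or CD8+ cells trailing just below the CD3 gate are probably T cells, so widen it, and next time stain CD3 after permeabilization.

If they are large, autofluorescent or equally frequent without stimulation, suspect myeloid or dead cell background. Tighten your live CD45+ singlet lymphocyte gate, and add Fc block and an F4/80 dump next time. For yesterday's data, you can still report IFN-γ within the CD4 and CD8 gates.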